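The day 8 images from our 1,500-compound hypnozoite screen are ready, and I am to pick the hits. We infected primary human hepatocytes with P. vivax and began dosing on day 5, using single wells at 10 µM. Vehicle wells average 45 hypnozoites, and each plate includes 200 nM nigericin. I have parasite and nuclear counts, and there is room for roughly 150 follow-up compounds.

Most people would sort by inhibition, cross out the toxic compounds and send the top of the list onward. That treats a damaged well full of parasites as a clear negative. Yet injured hepatocytes often fail to clear injured hypnozoites, so a selective compound can look useless at 10 µM while working well below it.

I need two lists. Using inhibition = 100 × (vehicle − test)/(vehicle − nigericin), the first takes nontoxic compounds above about 75%. The second takes all compounds with around 20% nuclei loss or worse. I must apply no inhibition cutoff to that list, or I will remove the very compounds I am looking for.

To save space, the second list gets tenfold and hundredfold dilutions first. Responders join the first list for twelve threefold dilutions from 50 µM in duplicate, with nuclei recounted. I will accept only repeatable activity at doses without host loss, and omit toxic rebound points from fits while still plotting them. The payoff from retesting is unknown and probably modest, so I will tally it.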